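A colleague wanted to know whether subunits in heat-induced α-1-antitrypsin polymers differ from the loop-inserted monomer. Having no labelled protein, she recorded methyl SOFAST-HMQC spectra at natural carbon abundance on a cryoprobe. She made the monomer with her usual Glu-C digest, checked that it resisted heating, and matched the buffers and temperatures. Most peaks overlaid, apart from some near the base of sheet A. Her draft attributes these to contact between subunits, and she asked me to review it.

Most people would choose Glu-C, since it escapes trapping, but its P5–P4 cut leaves the inserted strand four residues short. That alone moves methyl peaks in this region by up to about 0.3 ppm, however heat-stable the product is. She should remake the reference with chymotrypsin, which cuts at P1–P1′. She can incubate one mole per 1.5 moles of antitrypsin overnight at 37 °C, quench, and isolate free cleaved protein by anion exchange, accepting heavy losses as covalent complex. Any difference that then disappears came from her reference.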